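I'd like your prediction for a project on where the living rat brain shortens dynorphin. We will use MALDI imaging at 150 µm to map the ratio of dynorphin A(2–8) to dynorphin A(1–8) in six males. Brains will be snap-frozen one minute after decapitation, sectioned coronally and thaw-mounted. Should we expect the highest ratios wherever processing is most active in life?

You are measuring a conversion whose machinery stays in the sample after collection. Whenever that is so, products can accumulate later and pass for original contents. Purified single ribosomes from certain bacteria, for instance, turn up as pairs under the microscope, probably because a pairing protein keeps working after they are separated.

Your peptidases will keep trimming dynorphin until the brain freezes, and probably restart as sections thaw. That shrinks your denominator while swelling your numerator. Expect inflated ratios, with hot spots that may mark where breakdown is fastest after death. Since the distortion varies by region, no single correction will remove it.

Even at one minute, snap-freezing cannot hold the living ratio. Inactivate the enzymes first by heating each fresh brain in a conductive stabilizer at 95 °C, starting at a constant delay of no more than a minute, and then freeze it. The modest flattening is harmless at 150 µm. In a pilot against snap-frozen brains, check region by region that the parent rises while the fragment falls.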